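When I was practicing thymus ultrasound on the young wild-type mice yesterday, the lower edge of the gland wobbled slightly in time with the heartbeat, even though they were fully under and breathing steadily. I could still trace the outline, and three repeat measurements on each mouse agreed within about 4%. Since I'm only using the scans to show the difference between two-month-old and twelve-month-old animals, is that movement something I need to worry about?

That wobble is normal and nothing to worry about. The thymus sits against the heart and great vessels, so its lower edge moves with each beat however well anesthetized the mouse is. Agreement within 4% is good, and far smaller than the decline you expect between two and twelve months, which is often around half.

Carry on as you are, tracing at roughly the same point in the cardiac cycle from a short cine loop and averaging your three measurements. There's no need to deepen the anesthesia. It is worth practicing on one twelve-month-old before the real session, since the smaller, fattier gland has less distinct borders.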